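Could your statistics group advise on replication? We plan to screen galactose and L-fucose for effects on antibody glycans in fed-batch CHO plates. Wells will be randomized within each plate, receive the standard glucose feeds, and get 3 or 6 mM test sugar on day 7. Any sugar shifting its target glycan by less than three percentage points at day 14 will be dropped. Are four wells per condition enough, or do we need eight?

Position effects would normally be my first question, but randomizing keeps them from systematically favoring a treatment. What concerns me is that each candidate will be judged as a minor addition to a much larger stream of similar material. That can shrink a response, possibly because the candidate never becomes a meaningful part of the supply. Every replicate shares the shortfall. With a few millimolar of galactose or fucose against full glucose, eight wells might just give you a more precise reason to drop a good sugar.

These precursors can appear inactive as boluses and still shift glycans when substituted for a substantial part of the glucose. Start with four replicates and spend the spare wells on that comparison. At each sugar feed from day 7, replace 10, 21, 42 or 83% of the glucose with galactose, or 8, 17, 33 or 67% with fucose, keeping total sugar mass constant. Controls get glucose alone. If glucose is exhausted, reduce the fraction, because topping up changes the treatment.

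Experience elsewhere is mixed, and ratio hasn't been separated from dose and timing, so include wells with identical test sugar additions over full glucose. Record any bolus null as inactive under that regimen, and apply your three-point rule only after the replacement results are in.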